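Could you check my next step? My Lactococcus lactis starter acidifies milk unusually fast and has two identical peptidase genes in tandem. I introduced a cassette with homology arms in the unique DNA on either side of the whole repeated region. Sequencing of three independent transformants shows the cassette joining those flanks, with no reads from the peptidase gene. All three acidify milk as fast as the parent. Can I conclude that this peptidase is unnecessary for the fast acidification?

Yes, you can, within the sensitivity of your milk assay. The time to hesitate is when a cassette can land in either of two repeats and leaves the other standing. One kind of insertion may then dominate the transformants, and an unchanged trait could simply mean that the influential copy was never touched.

Your construct removed the entire repeated region, and the sequencing confirms that neither gene remains. No surviving copy could be sustaining the trait, so you can finish with an ordinary comparison.

Grow the parent and the three mutants from matched inocula in the same batch of milk, using replicate cultures. Compare the time taken to reach your target pH, and report the difference with its confidence interval so that readers can see how small an effect you could have missed. If your existing curves already provide that, write them up now. You have no need for separate knockouts of each copy or for promoter reporters, and can turn to other explanations for the fast acidification.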